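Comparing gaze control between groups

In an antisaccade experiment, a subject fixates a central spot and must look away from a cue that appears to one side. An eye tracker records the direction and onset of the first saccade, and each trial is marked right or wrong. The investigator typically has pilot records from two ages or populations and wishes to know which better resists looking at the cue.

Compare accuracy as a function of processing time, using a task that forces some responses to begin very soon after the cue. Overall accuracy combines reflexive capture, lapses of the rule and response timing, so a subject who merely waits can appear to have better control.

1. After about 1,000 ms of fixation, extinguish the spot as the go signal. Permit movement from then on, even before the cue. This step supplies the informative trials.
2. Flash the cue for 100 ms after an unpredictable gap. For macaques, interleave 100 ms and occasional 200 ms gaps with zero-gap and overlap trials. For humans, use 0–350 ms gaps and a deadline 450 ms after fixation offset.
3. Calculate raw processing time as saccade onset minus cue onset. Adjust the task until it spans 0–300 ms, especially 70–170 ms. Train to stable performance, then record several thousand trials per subject and age, retaining fast guesses.
4. Score first saccades within 45° of the goal as correct and within 45° of the cue as errors. Report other directions separately.
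5. Pool timing conditions and plot correct / (correct + errors) in sliding 20–40 ms bins for each subject and age. Fit the maximum of a sigmoid falling from 0.5 and a rising sigmoid.
6. Take the rising 75% crossing as recovery time, the primary score. Capture is the mean of max(0, 0.5 − accuracy) over a fixed early window. Lapse rate is one minus accuracy on that group's plateau.
7. Bootstrap trials for confidence intervals, and check consistency across subjects and angular windows.

Capture peaks near 100 ms in macaque gap tasks and urgent human tasks, while reflex-like errors in non-urgent human tasks often occur at 160–250 ms. Laboratories have obtained mixed results, so confirm that your curves begin near chance, dip and level off. If they are still climbing at 300 ms, extend the deadline and sampling.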